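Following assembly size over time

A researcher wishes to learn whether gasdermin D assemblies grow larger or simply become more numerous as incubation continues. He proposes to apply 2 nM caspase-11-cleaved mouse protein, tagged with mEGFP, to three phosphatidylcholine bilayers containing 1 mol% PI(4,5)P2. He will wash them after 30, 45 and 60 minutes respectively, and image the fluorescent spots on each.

Leave reducing agents out of the buffers in which the cleaved protein is diluted and incubated. A long incubation seems to call for cysteine protection, yet 30 minutes in 1 mM DTT, TCEP or 2-mercaptoethanol is enough to make spots sparser in this system. The additive would thus alter one of the two quantities under study.

At each time point, first express the count as spots per unit area, corrected for dilution. Interpret brightness as size afterward. Taken alone, brightness cannot distinguish a well-populated membrane from one that retains only a few assemblies.

Laboratories have not all obtained the same result with reductants, so examine the preparation at hand before starting the series. Treat half of a cleaved 2 nM sample with 1 mM reductant for 30 minutes, keeping the other half untreated at the same pH. Compare them on identical bilayers, taking uncleaved protein as the baseline.

Admit a reductant only if the treated sample lies well above that baseline and loses neither density nor brightness. Otherwise, run all three time points without it.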